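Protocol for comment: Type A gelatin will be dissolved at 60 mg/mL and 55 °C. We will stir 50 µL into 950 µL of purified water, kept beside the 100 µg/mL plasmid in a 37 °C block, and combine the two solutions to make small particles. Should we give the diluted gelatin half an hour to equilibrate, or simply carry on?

Comments: Using a freshly heated polymer raises the possibility that it will assemble while too hot to pack well. Gelatin meeting plasmid at 55 °C can give much larger, less uniform particles, perhaps because its helices are lost above roughly 40 °C.

That requires the heat to reach the mixing step. One part at 55 °C in nineteen at 37 °C comes to about 38 °C, so this gelatin, though dissolved hot, is already at a suitable temperature for DNA. Carry on without the wait, but check the size of the first batch, since helices can re-form more slowly than the liquid cools.

1. Dilute the stock to 3 mg/mL as drafted.
2. Add an equal volume of plasmid.
3. Vortex at maximum speed for one minute.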